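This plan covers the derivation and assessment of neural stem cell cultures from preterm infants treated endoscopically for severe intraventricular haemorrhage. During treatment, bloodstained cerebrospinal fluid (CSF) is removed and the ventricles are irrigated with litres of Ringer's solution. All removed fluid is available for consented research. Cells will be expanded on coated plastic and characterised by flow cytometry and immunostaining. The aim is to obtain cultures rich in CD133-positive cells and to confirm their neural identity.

The natural first move is to pellet all the fluid together and let stem cell medium select the right cells. However, cultures from irrigation fluid typically have less than half the CD133-positive fraction of those from undiluted CSF, even after expansion. A mixture would probably be less pure, so the main culture will use only the initial draw.

1. Before any irrigant enters, the surgeon will draw CSF with minimal suction into a 50 mL syringe on the outflow channel, then cap and label it.
2. We will promptly centrifuge this sample alone at 370 × g for 10 minutes. Any retained lavage will be handled separately throughout.
3. The pellet, including erythrocytes, will be resuspended in DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, heparin (2 µg/mL), EGF (20 ng/mL), FGF2 (20 ng/mL) and LIF (10 ng/mL).
4. Cells will go onto Matrigel or poly-L-ornithine/laminin. Early donations will be plated at several densities, since none is established.
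5. At 24–48 hours, we will change the medium and inspect for small aggregates. Subsequent passages will start at 12,000 cells/cm², with doubling expected about every four days.
6. At passage 3, we will measure CD133, expecting about 60% positivity with a broad spread. Cultures should lack CD45, mostly express SOX2, nestin and NKX2.1, and show little PAX6. CD34 alone will not be scored as blood contamination.
7. If greater purity is required, we will sort magnetically for CD133 after expansion, because further passaging is unlikely to raise it.

Support for this approach is narrow and confined to preterm grade IV haemorrhage. We will verify it by subtracting each infant's lavage CD133 percentage from the initial-draw percentage at a matched passage. Conclusions will concern proportion rather than total yield, and will not extend to term infants or non-haemorrhagic CSF.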